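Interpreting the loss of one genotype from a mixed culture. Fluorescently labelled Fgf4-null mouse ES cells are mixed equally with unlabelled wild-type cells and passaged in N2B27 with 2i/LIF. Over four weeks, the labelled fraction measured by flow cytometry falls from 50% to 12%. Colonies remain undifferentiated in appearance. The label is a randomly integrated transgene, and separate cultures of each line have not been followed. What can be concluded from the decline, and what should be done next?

The decline shows that labelled cells are being lost or are losing their label, but it does not establish a requirement for Fgf4. Three explanations need separating.

- Transgene silencing is the first to exclude, as it is common with random integrations. Sort the negative cells from the late mixture and genotype them. Finding the null allele, with clean sort purity, indicates silencing, which a Rosa26 knock-in label should largely avoid.
- A real Fgf4 effect is plausible, because nulls can proliferate much more slowly in long-term serum-free 2i/LIF, even though MEK is already inhibited. Wild-type neighbours supply FGF4, but this may not compensate. Test for rescue with 25 ng/ml FGF4 and 1 µg/ml heparin, and separately with 10% fetal bovine serum.
- A clonal difference or cost of the label would look the same. A net growth disadvantage of only about 7% per day would explain the result. Count chromosomes in both lines, since a wild-type line with trisomy 8 could easily take over, and replace any abnormal stock.

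The quickest discriminator is allele-specific qPCR or ddPCR on the mixture. If null cells still make up half, the problem is the label. Meanwhile, grow each line separately with and without serum for the full four weeks, recording counts and fluorescence at each passage. If the nulls slow without serum, keep stocks in 2i/LIF with 10% serum and remove it at least a day before experiments.

Before claiming a phenotype, repeat the competition with three independent clones per genotype, swapped labels and a labelled versus unlabelled wild-type control.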